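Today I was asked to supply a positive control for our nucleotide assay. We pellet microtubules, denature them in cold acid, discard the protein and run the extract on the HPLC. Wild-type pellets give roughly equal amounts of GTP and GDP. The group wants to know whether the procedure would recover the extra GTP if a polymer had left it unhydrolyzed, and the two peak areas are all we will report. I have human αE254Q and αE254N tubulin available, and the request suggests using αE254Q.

I should polymerize pure αE254Q and separate it thoroughly from free GTP, since carryover could make even a poor extraction look successful. I will spin it through a warm, nucleotide-free cushion, rinse the pellet and process a tubulin-free blank alongside it.

Is there any reason to avoid the pure mutant? There would be if I wanted the cap's geometry or assembly kinetics. On its own, αE254Q assembles too fast, curves and probably shows only half the cap's expansion, which is why such work calls for about one part Q to four parts N, tuned against wild type. But those are faults of the lattice, and we destroy the lattice before measuring anything. My control only has to retain GTP, which αE254Q does. I will use it as requested.

I will extract mutant and wild-type pellets together and convert the peak areas using nucleotide standards. Wild type should stay near half GTP because of the nonexchangeable site on α-tubulin, while the mutant should give mostly GTP. A GTP standard taken through the acid step will reveal any breakdown during handling.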